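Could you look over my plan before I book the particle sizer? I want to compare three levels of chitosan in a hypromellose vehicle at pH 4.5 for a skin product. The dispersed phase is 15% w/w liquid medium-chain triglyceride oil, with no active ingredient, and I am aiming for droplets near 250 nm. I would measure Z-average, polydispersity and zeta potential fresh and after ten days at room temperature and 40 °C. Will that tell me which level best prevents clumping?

Yes, it will. Those readings mislead in concentrated azelaic acid nanosuspensions, where the drug can form micron-sized needles that light scattering overlooks, so crystalline drug candidates need microscopy before ranking. Your droplets are a drug-free oil that stays liquid at both temperatures, which leaves nothing to crystallise.

Measure replicate samples at each time point, keeping the dilution medium, pH and measurement temperature the same. Watch for rising size or polydispersity, and use zeta potential to follow changes in surface charge. Take forward the chitosan level whose size distribution moves least.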